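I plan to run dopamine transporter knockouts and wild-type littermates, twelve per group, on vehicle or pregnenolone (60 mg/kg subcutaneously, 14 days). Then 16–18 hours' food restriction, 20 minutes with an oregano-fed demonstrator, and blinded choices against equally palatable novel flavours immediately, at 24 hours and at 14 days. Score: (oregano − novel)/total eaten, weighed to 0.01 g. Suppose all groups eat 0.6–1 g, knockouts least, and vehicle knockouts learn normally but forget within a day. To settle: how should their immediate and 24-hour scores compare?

The knockouts eat least, so could appetite be setting their scores? The score is a proportion of each mouse's own intake, so eating less does not in itself move it towards zero. Low appetite would matter if mice barely sampled the food or ate amounts close to the weighing error. Even at 0.6 g, however, an error of 0.01 g per cup shifts the score by only about 0.02. A mouse eating 0.45 g of oregano food and 0.15 g of the alternative scores 0.5, just like one eating 0.75 g and 0.25 g. Appetite therefore does not change the prediction.

Normal learning means that vehicle knockouts will favour the demonstrator's flavour straight after the interaction. Once they have forgotten it, two equally palatable foods should be eaten in roughly equal amounts, with individual mice scattering either side.

Their immediate score should be clearly positive and similar to that of wild types, and their 24-hour score should be lower, averaging about zero.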